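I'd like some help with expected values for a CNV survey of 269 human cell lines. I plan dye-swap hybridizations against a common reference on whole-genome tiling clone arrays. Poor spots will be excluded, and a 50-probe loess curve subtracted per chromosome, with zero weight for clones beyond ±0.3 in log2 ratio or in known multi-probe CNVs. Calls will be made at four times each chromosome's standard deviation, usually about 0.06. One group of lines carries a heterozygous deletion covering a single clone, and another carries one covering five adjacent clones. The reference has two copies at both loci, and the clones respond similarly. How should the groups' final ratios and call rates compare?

Let's start with the raw signal. One copy against two gives an ideal log2 ratio of −1. Clone arrays compress that, so we might expect roughly −0.5 to −0.8 for a fully deleted clone. Since the clones respond similarly, both groups start at the same depth. Our calling threshold is about 4 × 0.06, or 0.24.

Could the loess curve subtract the deletion along with the wave? Smoothing of this kind relies on most probes in a window being at baseline, with real changes narrow or masked. It can struggle with long, shallow changes in mixed tumour samples. Without masking, we would lose roughly 3–4% of a single-clone signal and 15–20% of a five-clone signal. Here, though, the deleted clones lie well beyond −0.3 and get zero weight, whether or not the CNV is already known. About 45 or more normal neighbours determine the curve, which easily bridges either gap. For masking to fail often, the deletion would have to be compressed to around −0.35, or carried by only about half the cells. Nothing suggests that for these heterozygous lines.

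Could the wider deletion raise its own threshold by inflating the chromosome's standard deviation? On a chromosome with roughly 1,000 clones, five values at −0.6 would lift an ordinary standard deviation from 0.06 to about 0.073, moving the threshold to 0.29. The effect is larger on the smallest chromosomes, but the signal should still clear it.

We should therefore expect essentially the same final ratio per deleted clone in both groups, roughly −0.5 to −0.8, and call rates near 100% for both wherever the clones pass quality control. The single-clone deletion will occasionally be lost because its only spot is excluded, giving the five-clone group a slight advantage, but the correction should not appreciably shrink either one.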